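When success takes several steps, evidence of the first tends to promise too much. Chemists heating broth to turn canadine into berberine see the starting material vanish long before the product finishes forming, probably because molecules linger in half-converted forms. Counting what has disappeared inflates what has been made.

Stem cell biologists meet a similar gap. Pancreatic precursors can display both standard identity markers and still yield few insulin-making cells, possibly because they have been partly steered towards intestine. In each case, a milestone gets mistaken for the destination.

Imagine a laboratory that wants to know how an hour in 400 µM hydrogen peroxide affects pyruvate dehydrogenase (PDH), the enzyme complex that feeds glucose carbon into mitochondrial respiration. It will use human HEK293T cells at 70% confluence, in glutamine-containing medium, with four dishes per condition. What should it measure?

The convenient choice, loss of an inhibitory phosphate from the PDHA subunit, is another milestone, blind to trouble further along. Like vanished canadine or a well-marked precursor, it could advertise output that never arrives.

Indeed, peroxide can lower PDH activity while that phosphate disappears, by reversibly oxidising three cysteines in the DLAT subunit. Oxygen consumption may even rise, fuelled by glutamine. Findings vary between laboratories, so test this directly. Isolate mitochondria with phosphatase inhibitors, avoid reductants that could undo the oxidation, and measure PDH activity per unit protein. Then confirm it in living cells, by feeding carbon-13 glucose for five to ten minutes and dividing labelled citrate by labelled pyruvate.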